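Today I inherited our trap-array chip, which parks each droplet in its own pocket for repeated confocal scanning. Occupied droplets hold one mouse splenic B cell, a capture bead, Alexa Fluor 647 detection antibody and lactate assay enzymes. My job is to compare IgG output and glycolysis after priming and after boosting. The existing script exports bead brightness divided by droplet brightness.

The obvious move is converting that ratio straight into secretion. However, with lactate reagents, B cells can destroy the dye throughout their droplets, sometimes in half of them, and ratios can conceal it. I will first load each cell preparation with and without the reagents, scoring whole-droplet loss as 100 × (initial intensity − subsequent minimum)/initial intensity. My cutoff will be the median plus three standard deviations for occupied, kit-free traps. Cells exceeding it get reported as unmeasurable, never zero. The remainder skews toward low lactate, so widespread fading means comparing IgG using the kit-free chips.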